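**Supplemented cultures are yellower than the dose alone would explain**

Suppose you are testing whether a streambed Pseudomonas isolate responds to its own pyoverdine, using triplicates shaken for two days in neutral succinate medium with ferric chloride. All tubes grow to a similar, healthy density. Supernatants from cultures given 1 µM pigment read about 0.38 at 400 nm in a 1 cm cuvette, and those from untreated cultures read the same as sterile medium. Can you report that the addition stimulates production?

The absorbance comes from the pigment you supplied plus any that the cells made, and the untreated tubes show how much they make in the medium alone. The comparison misleads when that medium already induces synthesis. This happens with Pseudomonas putida GB-1 in neutral phosphate-succinate medium, where 2 µM FeCl3 gives a high control that masks stimulation, and fresh 2 µM FeSO4 gives a negligible one.

Here the untreated cultures grow well and read no higher than sterile medium. There is no background production to mask anything, however the iron is reaching the cells. Your ferric chloride already provides the low baseline that the test needs, and the ordinary interpretation holds.

Divide 0.38 by the extinction coefficient of 19,000 M⁻¹ cm⁻¹ and the 1 cm path to obtain 20 µM pyoverdine. Take away the 1 µM supplied, which leaves about 19 µM of new pigment against essentially none in the controls.

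Keep the medium as it is, and report that added pyoverdine stimulates this isolate's production under your conditions.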